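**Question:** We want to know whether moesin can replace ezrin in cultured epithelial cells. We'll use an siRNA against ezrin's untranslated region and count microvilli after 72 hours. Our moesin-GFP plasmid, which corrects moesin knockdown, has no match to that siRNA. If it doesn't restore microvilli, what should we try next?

**Best answer:** Most people would ask whether the siRNA also silences your plasmid, but it has no target there. I'd look instead at your reliance on a single labelled version of the protein. Added bulk can weaken interactions in ways that only certain tasks expose. Fission yeast with fluorescently tagged spindle motors can grow normally yet build faulty spindles in the first meiotic division, possibly because it leaves less margin.

Filling in for ezrin could be moesin's more exacting task, in which case you would underestimate their overlap. That is a suspicion for this pair, and you can test it.

Correcting its own knockdown doesn't validate a fusion's failure to replace a relative. Next, try untagged moesin, with GFP made separately from the same vector. Include the fusion, resistant untagged ezrin, unrescued cells and undepleted controls, and compare expression by immunoblot. If untagged moesin restores microvilli, it can substitute at that level, whatever the fusion does.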